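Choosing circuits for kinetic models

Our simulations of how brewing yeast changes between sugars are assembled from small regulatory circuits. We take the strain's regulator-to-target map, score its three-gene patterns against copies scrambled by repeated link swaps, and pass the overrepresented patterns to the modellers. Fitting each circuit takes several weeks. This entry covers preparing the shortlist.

Shortlist only patterns whose enrichment survives independent reruns.

1. Specify count or concentration (count divided by all connected three-gene patterns) beforehand, and check which the software uses. Scrambling shifts the total, so their verdicts can conflict.
2. Use four or more seeds, retaining every copy's counts. Consecutive copies are related, so even 10,000 from one seed can overstate significance.
3. Compare the runs' histograms, means, spreads and verdicts, because a stuck run can appear normal alone.
4. If they diverge, swap more before and between samples to weaken the dependence. Mark patterns that remain inconsistent as unresolved, and postpone fitting them.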